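Beads coated with malaria coat protein need far more antibody than live parasites do before white cells will engulf them. The dense native coat possibly captures antibody and clusters receptors better. More generally, a protein removed from its natural surface can make its partners seem less capable than they are.

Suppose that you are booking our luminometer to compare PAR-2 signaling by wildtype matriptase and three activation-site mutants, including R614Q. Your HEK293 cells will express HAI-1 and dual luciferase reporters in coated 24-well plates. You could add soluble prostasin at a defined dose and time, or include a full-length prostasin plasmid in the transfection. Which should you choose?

The first option takes a partner out of its usual setting, sacrificing proximity that a weak interaction may depend on. Soluble prostasin is your coated bead, and it understates what the uncleaved protease can do. Wildtype responds but R614Q does not, falsely implying that cleavage is required. With coexpressed prostasin, R614Q performs about as well as wildtype, probably because both proteases occupy one membrane.

Although beads remain useful for ranking antibodies, soluble prostasin cannot rank your mutants, so choose the plasmid. Use 100 ng per well, with the anchoring signal intact, and 100 ng each of matriptase, HAI-1 and PAR-2 plasmids. Please verify that R614Q signals with active prostasin, but not with inactive S238A, before scoring the remaining mutants.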